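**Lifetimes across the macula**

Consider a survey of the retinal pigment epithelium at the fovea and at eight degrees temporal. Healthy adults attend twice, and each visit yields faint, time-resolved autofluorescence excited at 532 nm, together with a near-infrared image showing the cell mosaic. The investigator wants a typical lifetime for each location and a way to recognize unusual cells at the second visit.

These recordings accumulate one photon at a time, and safe exposures leave few late arrivals in any pixel kernel. Fitting whole cells generally gives longer mean lifetimes than fitting kernels, possibly because the slow tail is better represented. A good χ² does not make the two interchangeable.

Segment the near-infrared mosaic and align the 532 nm recording using vessels. Total the raw decays in each complete cell, excluding one-pixel borders. For totals of 300 photons or more, fit a biexponential by maximum likelihood and report τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).

Fit kernels as well, and report the paired offset, which can change with brightness and fitting algorithm. This check matters because the evidence is limited and inconsistent across laboratories. Treat both locations identically.

To follow single cells, convert each decay h(t) to phasor coordinates: g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω is 2π times the pulse frequency. These repeat well, whereas separate amplitudes and component lifetimes are dependable only as image averages.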